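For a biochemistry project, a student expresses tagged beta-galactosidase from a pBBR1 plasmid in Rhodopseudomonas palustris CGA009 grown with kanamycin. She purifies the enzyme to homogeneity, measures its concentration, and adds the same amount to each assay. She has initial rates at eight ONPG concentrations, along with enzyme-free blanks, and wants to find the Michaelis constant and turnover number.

Question 1. Most people would begin by fitting the Michaelis–Menten equation. Is that appropriate?

Answer. Yes. She should subtract the blanks, convert absorbance slopes to concentration per second, and fit v = Vmax[S]/(Km + [S]) by nonlinear regression. The turnover number is Vmax divided by the molar concentration of active sites, assuming one functional site per subunit.

Question 2. When would her choice of antibiotic distort an activity measurement?

Answer. It could do so if she used activity per unit of culture to judge expression. CGA009 can grow in kanamycin with less than one pBBR1 lacZ plasmid per chromosome, which lowers the average signal. Such work calls for gentamicin by default and a copy number check on the actual construct.

Question 3. Must she regrow the cells with another marker?

Answer. No. Each assay contains a measured amount of purified enzyme. Cells lacking plasmid might have reduced her yield, but the number of producing cells enters neither constant. She can report both values with their confidence intervals.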